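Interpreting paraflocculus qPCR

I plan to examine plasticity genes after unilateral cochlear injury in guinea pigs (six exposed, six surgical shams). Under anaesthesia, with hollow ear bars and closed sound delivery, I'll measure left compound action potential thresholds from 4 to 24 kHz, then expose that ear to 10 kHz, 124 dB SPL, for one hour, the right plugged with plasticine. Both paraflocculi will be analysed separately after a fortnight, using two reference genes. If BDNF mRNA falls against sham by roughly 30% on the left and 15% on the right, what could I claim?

The change on the right makes me ask whether that ear was really spared. Plasticine blocks airborne sound, but the ear bars and skull can carry vibration around it. With closed delivery at 10 kHz, I'd roughly expect 40–60 dB of attenuation between ears, leaving the equivalent of about 65–85 dB SPL. Lasting injury from one hour would need something nearer 100 dB or more. A plug can boost bone-conducted sound, but mainly at low frequencies, so damage on the right is unlikely.

Next I wonder what the other handling does. Ear bars can bruise the canal, plasticine can leave residue, electrode placement can irritate the middle ear, and anaesthesia can alter BDNF transcription. To produce my difference, these would have to persist for a fortnight and act more strongly in exposed animals. Shams given the same plug, surgery and anaesthetic time account for them.

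Could extraction or normalisation create the fall? A 30% reduction is about half a PCR cycle, and 15% is about a quarter. Two stable reference genes should correct for differences in RNA yield, and I see no reason for processing to favour one group. Still, a quarter cycle is close to ordinary variation with six animals, so the right-hand result may remain unresolved.

Provided the left difference is statistically supported, I could claim that unilateral acoustic trauma lowers BDNF mRNA in the ipsilateral paraflocculus at two weeks, with a possible smaller contralateral fall. Crossed auditory pathways make that plausible without any injury to the right ear. I'd call the effect stronger on the left only if the within-animal side difference exceeds that in shams, and use terminal thresholds to document the lasting hearing loss. This would show altered expression of a plasticity-related gene, without yet establishing changed protein, synaptic function or tinnitus.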